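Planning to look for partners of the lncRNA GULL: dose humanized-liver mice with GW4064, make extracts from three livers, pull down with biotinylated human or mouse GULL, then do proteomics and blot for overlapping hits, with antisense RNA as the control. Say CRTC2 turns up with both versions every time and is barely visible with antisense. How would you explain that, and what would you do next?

My first question is whether the extract could create an interaction that never happens in a hepatocyte. Lysis mixes compartments, and the added RNA is far more abundant than the natural transcript. But antisense RNA has the same label, length and GC content, so biotin, beads or general RNA stickiness should bring down CRTC2 there too. An artefact would need to favour both the human and mouse sense transcripts in all three livers. That is possible, but less likely than a shared binding feature. CRTC2 also shuttles between cytoplasm and nucleus, so I see no obvious barrier to the two meeting.

I also wonder whether another protein bridges them. CRTC2 is a CREB coactivator without a classical RNA-binding domain, so this is plausible, although it would change only whether I call the binding direct.

My reading is therefore that CRTC2 associates selectively with both GULL versions, probably through a shared short motif or structure, which could exist despite little overall sequence similarity. Since GW4064 activates FXR and CRTC2 drives gluconeogenic transcription, my working hypothesis would be that GULL links bile acid signalling to metabolic control through CRTC2.

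Next I would immunoprecipitate endogenous CRTC2 from crosslinked liver or hepatocytes and measure GULL against IgG and unrelated RNA controls, using species-specific primers because these livers contain both human and mouse cells. I would map the binding region with truncations, then test directness with purified CRTC2 and competition by unlabelled RNA. Finally, I would deplete GULL and rescue with either the normal transcript or a non-binding mutant, measuring CRTC2 localisation, promoter occupancy, PCK1 and G6PC expression, and glucose output. Rescue by the normal RNA alone would show that the interaction matters physiologically.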